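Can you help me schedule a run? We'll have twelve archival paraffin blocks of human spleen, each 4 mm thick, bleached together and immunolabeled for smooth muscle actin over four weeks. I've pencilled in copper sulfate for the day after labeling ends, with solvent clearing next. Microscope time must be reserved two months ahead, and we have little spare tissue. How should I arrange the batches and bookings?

Before booking, look at where the background treatment falls. It comes after the slow, costly work of putting the label in, and a step that suppresses fluorescence at that point puts the label at risk too.

For you, that means all twelve blocks meeting copper with their dye already bound. In thick tissue bound for clearing, this can suppress the staining, probably by a direct effect on the fluorophores. You might reach the microscope with small arterioles too faint to trace, no dependable way to wash the signal back, and little tissue for a repeat.

Move copper to the start, after the bleach is washed out and before any antibody. Allow three hours in the dark in 10 mM copper sulfate with 50 mM ammonium acetate, pH 5, followed by two one-hour PBS washes and an overnight wash. That takes about a day, and the pigment remains suppressed through weeks of labeling and clearing.

Other groups have had mixed results, so make two bookings. Use the first for small matched pieces with and without pretreatment, plus no-primary controls, measuring background and background-subtracted signal at surface and center under identical settings. Leave enough time before the second to start the twelve blocks together only after seeing that labeling holds.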